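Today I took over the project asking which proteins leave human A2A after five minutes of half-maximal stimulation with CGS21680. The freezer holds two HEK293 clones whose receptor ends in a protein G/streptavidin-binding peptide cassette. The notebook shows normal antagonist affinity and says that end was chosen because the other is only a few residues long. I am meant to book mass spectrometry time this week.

Normal antagonist affinity tells me nothing about coupling. Even on A2A's long tail, this cassette cuts cAMP potency about 20-fold, so a normally half-maximal dose would probably do little. The short N-terminus accepts it and keeps wild-type signalling, despite having no signal peptide.

I will reclone in the order protein G domains, TEV site, streptavidin-binding peptide, receptor. Then I will compare full agonist curves with untagged cells of similar Bmax. The booking can wait until tagged EC50 divided by untagged EC50 is near one and the maxima agree.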